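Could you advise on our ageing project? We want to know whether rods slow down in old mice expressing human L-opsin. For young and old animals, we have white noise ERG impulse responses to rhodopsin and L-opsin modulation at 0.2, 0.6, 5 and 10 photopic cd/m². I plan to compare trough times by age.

Check which way each trace points before timing anything. At about 2.5 to 10 cd/m², rhodopsin responses can mirror the cone response at almost full size, supplying a trough that mimics a slow rod. Using signed correlation, compare each with your dimmest rod trace and the negated L-opsin trace at matching luminance. Build the age comparison's amplitude and latency curves from rod-shaped levels alone, and display inverted levels separately, unaltered. Evidence across labs is mixed, so verify the pattern in both age groups.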